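Two copies of a reporter can give far more than twice the signal of one, even with no regulatory fragment attached. In Drosophila, the eye pigment reporter mini-white does this at some genomic landing sites, where homozygotes have several times to roughly ten times the pigment of heterozygotes.

This matters when you test a fragment, such as a Polycomb response element, for pairing-sensitive silencing (PSS), the extra repression that arises when copies on homologous chromosomes pair. It is tempting to expect a doubling, or to count only homozygotes that are paler than heterozygotes. But suppose the empty reporter rises eightfold and your test line merely doubles. Both approaches would call that line negative, although its homozygotes have a quarter of the pigment that the control's ratio predicts.

To check your baseline, compare background-subtracted head pigment in heterozygotes and homozygotes of the empty reporter at your landing site, matched for age and sex. Extracts of 30 to 50 heads from five-day-old adults work. If homozygotes have clearly more than twice the pigment across replicates, doubling is the wrong baseline there.

A workable way to allow for this is to divide the test line's heterozygote/homozygote pigment ratio by that of the empty reporter at the same site. A score near 1 indicates little or no PSS, and higher scores are read as PSS. The example above scores 4. Report all four pigment values too, because a change in heterozygotes also moves the score.

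The empty reporter's excess may come from activation by pairing, but pigment could instead rise nonlinearly with expression. In that case, repression unrelated to pairing could also score above 1. A high score therefore shows a greater fold reduction of pigment in homozygotes than in heterozygotes, but does not by itself prove that pairing is responsible, especially when homozygotes are still darker.

The excess occurs in adult eyes at several intergenic sites, with a split mini-white whose two parts join on ΦC31 site-specific integration. Its extent with other reporter designs isn't established. Where the empty reporter does roughly double, assuming a doubling gives much the same answer as normalizing. An element can also score high at one site and near 1 at another, so try several before rejecting it.

By default, do not assume a doubling at an unmeasured site. Include the empty reporter at every site you use, and score against its ratio. Without a same-site control, as with random insertions, report the pigment values and leave PSS unscored, treating paler homozygotes as qualitative evidence of it.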